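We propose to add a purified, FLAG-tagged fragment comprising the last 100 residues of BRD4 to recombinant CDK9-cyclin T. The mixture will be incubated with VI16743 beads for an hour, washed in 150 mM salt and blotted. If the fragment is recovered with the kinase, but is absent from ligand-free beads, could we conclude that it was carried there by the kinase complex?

Review. Inferring a partnership from joint recovery on a drug resin is unsafe whenever the second protein has its own site for the drug, because two independent binders then look like a complex. I checked this closely, since VI16743 and other quite different kinase inhibitors enrich BRD2, BRD3 and BRD4 together, probably through their acetyl-lysine pockets. Full-length BRD4 would count as a putative direct binder pending competition, with or without CDK9 beside it.

That route requires a bromodomain, however. Both of BRD4's lie in its N-terminal half, and your fragment contains neither, while it retains the motif that binds CDK9-cyclin T. The purified mixture has no other bromodomain protein to act as a bridge. Capture through the kinase complex is the sound reading, so run the experiment as proposed, without a BET inhibitor arm.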